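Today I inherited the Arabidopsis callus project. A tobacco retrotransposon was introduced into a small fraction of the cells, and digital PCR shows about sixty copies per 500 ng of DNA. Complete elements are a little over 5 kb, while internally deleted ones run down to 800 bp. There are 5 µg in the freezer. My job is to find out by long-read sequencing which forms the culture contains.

Sixty templates spanning a sixfold length range will have to share primers for about forty cycles. My instinct is to separate sizes, but that rests on raising a guessed efficiency ratio to the fortieth power. Interrupting the PCR with purifications preserves long products much better than that arithmetic implies.

I will pre-amplify 500 ng for six LongAmp cycles, clean with 1.0× beads, add unique molecular identifiers and universal tails in two nested cycles, and clean at 0.9×.

The important part follows: four universal-primer rounds of ten cycles each, with extension for ten minutes at 65°C. Every round ends with 1.0× beads and a 30 µl elution, and a third goes forward into new mix.

The schedule's support comes from human DNA, so I will pilot one plant reaction and compare its lengths with a small limiting-dilution set. Only missing long elements would justify fractionation. Otherwise I will complete six reactions, build consensuses by identifier pair, exclude chimeras, and merge similar-sized sequences above 99.5% identity. That gives a partial catalogue, without reliable abundances.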